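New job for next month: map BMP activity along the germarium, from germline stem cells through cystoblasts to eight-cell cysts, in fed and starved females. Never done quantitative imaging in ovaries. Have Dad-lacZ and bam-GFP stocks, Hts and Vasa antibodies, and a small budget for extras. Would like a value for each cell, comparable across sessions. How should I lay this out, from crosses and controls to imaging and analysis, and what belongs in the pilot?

Cross Dad-lacZ to bam-GFP, but buy rabbit anti-phospho-Smad3 (EP823Y) for pMad as your main readout, since β-gal lingers after signalling stops. Split young mated, yeast-fed sisters between yeast paste and sugar-only food for four days.

Image pMad, Hts, bam-GFP and DAPI in 0.5 µm steps with fixed, unsaturated settings. Stage by cap cell contact, fusome shape and bam-GFP. Measure background-subtracted nuclear means in 3D, normalised to fed stem cells stained and imaged alongside. Aim for three germaria from each of eight females per diet, repeated three times, treating females as replicates.

Pilot five females per diet to check antibody dilution, bleaching and agreement between two sessions. Include a no-primary control, and cross-check with β-gal and Vasa separately. Scale up once pMad drops clearly from stem cells to cysts.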